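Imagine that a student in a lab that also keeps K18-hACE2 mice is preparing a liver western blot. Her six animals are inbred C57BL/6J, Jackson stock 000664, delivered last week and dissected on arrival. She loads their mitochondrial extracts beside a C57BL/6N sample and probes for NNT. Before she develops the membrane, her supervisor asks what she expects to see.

A C57BL/6J label becomes unreliable for Nnt when a line was founded on a mixed background. K18-hACE2 is such a line, and its animals need genotyping even when bought from Jackson. Her six mice, however, are the inbred strain itself, in which the deletion is fixed. No founding cross brought in another allele, and they were never bred in her lab. She can therefore answer from the strain name, without further testing. She should expect no full-length NNT in her six lanes and a band in the C57BL/6N lane.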